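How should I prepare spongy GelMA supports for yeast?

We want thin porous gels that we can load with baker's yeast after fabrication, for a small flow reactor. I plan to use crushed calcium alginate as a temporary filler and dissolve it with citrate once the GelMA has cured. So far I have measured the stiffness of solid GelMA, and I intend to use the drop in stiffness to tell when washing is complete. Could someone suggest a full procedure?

A stiffness drop arises when load-bearing GelMA is replaced by soft pockets, whether those hold buffer or uncrosslinked alginate. Expect more than tenfold softening even with incomplete removal. Citrate only strips out calcium, and the surrounding network probably holds back the long chains. A low-viscosity grade may still be 170 kDa and linger after two days, so the first step below matters most.

1. Bring the chains down to roughly 16 kDa by stirring 20 mg/mL sodium alginate in water at 80 °C for three days in a covered vessel.
2. Dialyze against water in 3.5 kDa tubing, because 12–14 kDa tubing could let your product escape. Freeze-dry, allowing 8–10 days for 20 g.
3. Redissolve at 20 mg/mL and gel in 13 mg/mL calcium chloride. Blend for 30 seconds, spin gently for five minutes and pour off the liquid. Expect irregular pieces up to about 400 µm.
4. Add 16 g of wet particles per gram of dry GelMA to 10% w/v GelMA containing LAP.
5. Cast at 1 mm, chill for 15 minutes at 5 °C, and cure for ten minutes at 365 nm and 10 mW/cm². Start with 3 mm discs.
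6. Soak for 48 hours at 37 °C in 55 mM sodium citrate in PBS, whose phosphate also captures calcium. Rinse well before adding yeast, since this soak is for cell-free gels.
7. Run the procedure with fluorescein-labeled alginate too, including an unheated control. Image before and after soaking, especially at the center. If signal remains, soak longer and, if possible, check chain size by gel permeation chromatography.

Please don't skip that check. Success varies among labs, and the support is qualitative imaging, which cannot exclude traces. Repeat it for larger supports, denser GelMA or another alginate. Your reactor also needs connected pores, which you must test separately.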